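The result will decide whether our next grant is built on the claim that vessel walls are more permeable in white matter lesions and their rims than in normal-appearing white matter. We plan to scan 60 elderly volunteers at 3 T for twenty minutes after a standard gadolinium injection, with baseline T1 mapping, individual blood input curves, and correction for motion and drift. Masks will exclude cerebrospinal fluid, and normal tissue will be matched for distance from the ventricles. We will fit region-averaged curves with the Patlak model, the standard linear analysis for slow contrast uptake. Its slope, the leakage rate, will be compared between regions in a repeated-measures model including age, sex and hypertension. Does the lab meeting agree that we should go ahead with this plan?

Leakage in white matter is so slow that small errors can resemble it. Scanner drift can produce a false slope, the longer native T1 of lesions changes the conversion from signal to concentration, and contrast in cerebrospinal fluid can contaminate nearby tissue. Your drift correction, T1 mapping, masks and distance matching deal reasonably with these.

Patlak also assumes that delivery is ample and little tracer returns to the blood. Lesions are poorly perfused, but plasma flow still exceeds leakage by a hundredfold or more, so delivery should not limit uptake. At these leakage rates, the tissue concentration stays well below that of plasma over twenty minutes, so return flow should be minor too.

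That leaves what the slope means. Under those conditions, it equals wall permeability multiplied by vessel surface area per unit of tissue, while your claim concerns permeability alone. Lesions often have fewer vessels, and their rims may differ in vessel number or calibre. Results are mixed, however, with some labs finding more plasma volume in these regions and others less. If a lesion had 30% less surface and walls 40% more permeable, its slope would be 0.7 times 1.4, or essentially normal. Conversely, a rim with more vessel surface would show greater leakage through unchanged walls. Adjusting for age, sex and hypertension cannot remove a difference between regions of the same brain.

The Patlak intercept helps because it estimates plasma volume. However, volume scales with the square of vessel radius and surface with the radius, so slope divided by intercept tracks permeability only if calibre is similar.

I would not go ahead with the slope alone deciding the grant. I am sure it cannot isolate permeability, though unsure how large the distortion will be here. Keep the scans, but analyse the slope alongside plasma volume, and add a vessel size measurement so that you can approximate surface area. Build on wall permeability only if the regional difference holds after that adjustment, and otherwise frame the grant around leakage per volume of tissue.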